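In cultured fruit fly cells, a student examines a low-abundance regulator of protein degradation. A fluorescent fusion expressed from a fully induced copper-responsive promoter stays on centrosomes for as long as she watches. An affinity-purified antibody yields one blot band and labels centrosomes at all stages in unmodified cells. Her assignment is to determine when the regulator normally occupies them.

1. Does the agreement establish permanent residence?

It does not. Overexpression can prolong localization, and the antibody might also bind a permanent protein of similar size. Separate faults can produce matching pictures.

2. Which experiment would establish timing?

She should tag the endogenous gene with mNeonGreen, confirm that the edited cells divide normally, and film them with red tubulin, scoring when the signal becomes detectable and fades.

3. What should she change if the spot is too dim?

She should use tandem mNeonGreen. This brightens each molecule, whereas a stronger promoter could distort timing again.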